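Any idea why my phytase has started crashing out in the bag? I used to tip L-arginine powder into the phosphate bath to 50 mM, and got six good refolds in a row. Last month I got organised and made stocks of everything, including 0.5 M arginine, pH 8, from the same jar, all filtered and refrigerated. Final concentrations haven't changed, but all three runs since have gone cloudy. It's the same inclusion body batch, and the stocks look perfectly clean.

My best bet is that your bath's pH has dropped. L-arginine free base is strongly alkaline, so 50 mM tipped in as powder can push a dilute phosphate bath from pH 8 to about 10 or above. Your stock is adjusted to pH 8 and no longer does that. Assuming you didn't readjust after adding the powder, your six good refolds were probably much more alkaline, which keeps many proteins further from their pI and speeds disulfide exchange.

To check, make 50 mL of bath each way and measure both at dialysis temperature. If they differ, go back to powder or use an unadjusted stock. Set the phosphate pH first, add the arginine without readjusting, and write the measured pH into the recipe. Keep this stage cold and no longer than before, since prolonged high pH can damage proteins. Once the protein has refolded, bring it to your working pH in a later change, avoiding a long stay near its pI.

If the pH matches, consider salt, since titrating the stock with HCl adds roughly 45 mM chloride to the bath. Then check the other stocks. Concentrated phosphate can crystallise in the fridge, so look at the bottom of the bottle, and make any DTT or reduced glutathione fresh, because they oxidise invisibly.

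Before committing another batch, run two small bags from the same solubilised sample, one in each bath, and compare soluble activity at the same assay pH. Keep the precipitate too, as you can usually redissolve it in denaturant with fresh reductant and refold it.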